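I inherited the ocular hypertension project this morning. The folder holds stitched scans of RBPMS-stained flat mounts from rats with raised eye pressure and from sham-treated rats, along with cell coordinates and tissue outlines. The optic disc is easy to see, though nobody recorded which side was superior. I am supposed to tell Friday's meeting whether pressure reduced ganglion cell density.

Normally I would divide each count by its outline's area, but those outlines depend on how much thinly populated periphery survived the scissors. If hypertensive retinas lost more, their densities will be inflated, masking damage, while their totals will exaggerate it. I need matching territory. Lacking orientation marks, I can approximate that with the largest disc-centered circle preserved in all mounts. I'll count inside it, divide by the tissue area there, excluding relief cuts, and compare one value per rat. On Friday I'll show both versions and say that damage beyond the circle remains untested.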